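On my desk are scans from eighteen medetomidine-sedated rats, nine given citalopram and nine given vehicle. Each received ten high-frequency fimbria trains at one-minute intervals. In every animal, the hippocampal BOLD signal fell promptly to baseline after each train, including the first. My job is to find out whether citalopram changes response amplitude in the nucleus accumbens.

A quick group average would misstate the drug effect if some rats had a prolonged first hippocampal response and others did not. That pattern suggests afterdischarges and goes with different late responses, so unequal mixtures can separate groups by themselves.

Here, though, every first response ended promptly. I have one response state and no reason to split it. I will express accumbens responses as percent change from their pre-train baselines, average the stable late trains for each rat, and compare all nine citalopram animals with all nine controls as usual.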